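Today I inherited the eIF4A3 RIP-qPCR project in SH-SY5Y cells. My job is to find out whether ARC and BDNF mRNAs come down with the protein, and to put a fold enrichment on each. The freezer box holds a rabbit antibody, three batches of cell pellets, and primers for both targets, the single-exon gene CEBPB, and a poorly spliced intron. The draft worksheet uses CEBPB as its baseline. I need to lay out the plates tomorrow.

What would ARC recovery be without specific capture? CEBPB cannot be trusted to tell me. Having no introns does not guarantee freedom from eIF4A3, which, like Casc3, crosslinks above control to single-exon RNAs overall. Whatever factor CEBPB is enriched by, I would lose from both targets. The intron primers are no escape, because poorly spliced introns are bound too.

So my priority is a rabbit IgG IP from every lysate, matched for antibody amount and volume. Each primer pair gets input, IgG, and eIF4A3 wells, plus no-RT checks.

I will rewrite the worksheet to give percent input as 100 × (input volume / lysate volume per IP) × 2^(Cq_input − Cq_IP). Then ARC in the specific IP gets divided by ARC in IgG, and likewise for BDNF and CEBPB. If IgG is too faint to quantify, I will enter the assay limit and write "at least" beside the ratio.

Other groups do not always detect intronless binding, so CEBPB might be fine in my hands. I will believe that if it tracks IgG and holds steady after an eIF4A3 knockdown confirmed by western blot.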